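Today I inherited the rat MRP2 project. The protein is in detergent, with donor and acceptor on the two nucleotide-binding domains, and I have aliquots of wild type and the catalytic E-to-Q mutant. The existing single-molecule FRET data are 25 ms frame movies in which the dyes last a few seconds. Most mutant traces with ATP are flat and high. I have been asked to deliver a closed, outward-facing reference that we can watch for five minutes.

Do I need many closed molecules, or long closures? Locating the peak would take only the former, but five minutes demands persistence. Those flat traces cannot establish that, since the dyes die too soon, and a closed structure wouldn't either.

Wild type stays closed for roughly 1/k_hydrolysis + 1/k_reopening, and the mutant for 1/k_reverse. With fast hydrolysis and similar opening rates, I gain nothing. The related MRP1 behaves that way, reopening in about half a minute with or without the mutation. At that rate, virtually nothing lasts five minutes. Vanadate might do better, but some transporters stay mostly open in it. I have to test both.

First, I'll set up mutant, wild type with 1 mM orthovanadate, and plain wild type, each with 5 mM Mg-ATP and saturating substrate. Vanadate holds ADP after hydrolysis, so it needs the active protein.

Next, I'll preincubate for ten to twenty minutes. That interval is unvalidated, so I'll visit fresh fields until the high-FRET fraction stops climbing. The ligands stay in during imaging.

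Then I'll switch to 300 ms frames and turn the laser down, aiming to outlast the untrapped dwell and accepting that I may miss brief openings. These are MRP1 settings, and I expect only a minute or two of dye survival. Confirming five minutes will take even less exposure.

Some molecules will probably never close in long movies. I'll report their share and leave them out of the kinetics.

For each sample, I'll measure closed occupancy and dwell time. Irreversible signal loss gives me k_bleach, while drops that recover count as openings. For dwells ending either way, 1/τ_closed = 1/τ_observed − k_bleach.

Finally, I'll accept a trap only if it clearly beats plain wild type. Keeping half closed for 300 seconds also requires τ_closed above 300/ln 2, about 430 seconds. If neither manages it, I'll say so and work from closed segments, censoring at opening when I estimate bleaching.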